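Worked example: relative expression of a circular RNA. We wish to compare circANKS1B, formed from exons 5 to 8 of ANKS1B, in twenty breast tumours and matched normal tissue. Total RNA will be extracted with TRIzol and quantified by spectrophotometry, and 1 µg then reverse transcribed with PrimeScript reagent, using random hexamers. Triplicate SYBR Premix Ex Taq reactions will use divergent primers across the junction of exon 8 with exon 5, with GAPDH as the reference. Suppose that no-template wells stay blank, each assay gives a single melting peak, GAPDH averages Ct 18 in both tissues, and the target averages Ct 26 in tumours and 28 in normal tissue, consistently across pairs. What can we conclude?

Your target sits 8 cycles above GAPDH in tumours and 10 above it in normal tissue, giving a ΔΔCt of −2. Random hexamers are appropriate because a circle has no poly(A) tail, so the main question is whether the product represents the back-splice.

TRIzol preparations can carry some genomic DNA, and blank no-template wells do not test for that. However, divergent primers point away from each other on the normal gene and cannot amplify it exponentially. A DNA signal would require efficient mispriming or a rearrangement placing the two sites close together and facing each other. Mispriming on trace DNA is unlikely to give a single melting peak at Ct 26–28, and an exon duplication would usually leave long intronic sequence between the sites. It would also have to recur across twenty patients, including their normal tissue. Genomic DNA is therefore a poor explanation.

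GAPDH can vary between tumour and normal breast, but here it gives the same Ct from equal RNA inputs, so there is no sign that normalisation created the difference. Imperfect amplification efficiency would change the size only slightly: at 90% efficiency, two cycles represent about 3.6-fold instead of fourfold.

You can conclude that circANKS1B, measured by its back-splice junction, is about four times as abundant in these tumours as in matched normal tissue, relative to GAPDH. If the assay is new, sequencing the product and showing RNase R resistance are the usual confirmations of identity and circularity. The result does not tell you whether the increase comes from more host-gene transcription or more circularisation, but the expression comparison stands.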